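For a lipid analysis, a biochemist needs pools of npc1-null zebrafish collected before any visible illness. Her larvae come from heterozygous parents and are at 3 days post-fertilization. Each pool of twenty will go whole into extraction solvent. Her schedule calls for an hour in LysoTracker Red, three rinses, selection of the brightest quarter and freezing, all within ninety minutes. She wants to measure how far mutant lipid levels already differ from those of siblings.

The ninety-minute schedule leaves almost no time for dye to escape from normal larvae. Freshly stained siblings are nearly as bright as mutants, so many would enter her pools.

Suppose a fraction p of a pool is mutant, and a lipid amounts to M per mutant and S per sibling. The pool averages pM + (1 − p)S, which exceeds the true sibling value by p(M − S). A half-pure pool thus shows half the real difference.

Raising p requires better contrast, which develops as sibling olfactory placodes lose dye and mutant placodes retain it. After staining at 1 µM and rinsing, she should hold the larvae for **two hours in dye-free egg water**, in darkness at 28.5°C. She should then anesthetize them, verify that wild types stained alongside have dimmed, and collect those with strongly fluorescent placodes.

Support for this sort is thin, so she should first estimate p by genotyping a trial selection. Comparing stained and unstained wild types will help show whether the dye disturbs her lipid measurements.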